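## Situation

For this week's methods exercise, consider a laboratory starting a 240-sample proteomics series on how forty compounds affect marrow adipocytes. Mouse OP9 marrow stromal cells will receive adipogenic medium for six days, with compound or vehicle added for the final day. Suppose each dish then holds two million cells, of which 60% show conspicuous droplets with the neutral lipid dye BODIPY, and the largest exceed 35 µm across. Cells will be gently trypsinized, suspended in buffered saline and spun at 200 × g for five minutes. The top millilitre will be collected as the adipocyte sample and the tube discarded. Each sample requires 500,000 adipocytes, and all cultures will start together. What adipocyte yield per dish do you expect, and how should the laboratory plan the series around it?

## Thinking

The simple estimate is 60% of two million, or 1.2 million adipocytes per dish, comfortably above the requirement. That figure counts cells containing stained lipid, whereas the harvest collects only cells less dense than saline.

Trypsinization could lose or rupture some cells, but gentle handling and 200 × g are unlikely to destroy most of them. Uneven differentiation would add variation, although the 60% is already stipulated. The question that remains is whether these cells float.

Taking approximate densities of 0.91 g/mL for triglyceride, 1.06 for the remaining cell and 1.005 for saline, lipid must occupy about 0.055/0.15, or 37%, of the cell volume merely to give neutral buoyancy. A 20 µm cell with ten conspicuous 4 µm droplets is only 8% lipid. The 35 µm figure describes the extreme of the population. Even if it refers to droplets, which would float their cells, it says little about the typical cell. From general knowledge of OP9 cultures, six days usually gives multilocular cells with substantial cytoplasm.

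The spin will therefore probably send most BODIPY-positive cells into the pellet, which is discarded. The expected yield in the top millilitre is far below 500,000, plausibly tens of thousands or fewer. The shortfall is likely, while the exact number is uncertain. Pooling dishes would still select the fattest minority, and any compound that changes lipid content would change which cells are sampled, confounding its proteomic effect.

The laboratory should not start 240 cultures around flotation. It should first differentiate a few dishes, count adipocytes in both the top layer and the pellet, and test recovery by sorting BODIPY-high cells from the whole suspension with a wide nozzle at low pressure. Sorting would need about 42% recovery for one dish to supply a sample. The series should be planned around that density-independent harvest, with dish numbers set by the measured recovery, and started in staggered batches containing their own vehicle controls, because 240 sorts cannot share one harvest time.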